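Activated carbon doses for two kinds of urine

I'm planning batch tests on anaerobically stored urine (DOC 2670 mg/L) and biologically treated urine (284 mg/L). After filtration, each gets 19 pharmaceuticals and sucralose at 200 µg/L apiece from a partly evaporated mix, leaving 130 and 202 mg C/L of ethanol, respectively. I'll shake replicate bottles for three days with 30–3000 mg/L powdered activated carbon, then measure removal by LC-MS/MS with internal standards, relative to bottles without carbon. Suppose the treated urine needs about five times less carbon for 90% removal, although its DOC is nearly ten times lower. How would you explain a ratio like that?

Scaling carbon dose to DOC comes from work on surface waters and wastewater effluents, and assumes that each milligram of DOC competes about equally. Your two urines are unlikely to meet that assumption. Much of stored urine's DOC is acetate and other small, polar compounds that barely adsorb. Biological treatment removes these preferentially, leaving material richer in the aromatic compounds that compete with pharmaceuticals.

The ethanol deserves a look, because adding it to your DOC values gives 2800 versus 486 mg/L, a ratio of 5.8, temptingly close to five. To explain your result, though, it would have to compete about as strongly as the urine organics and nearly double the treated urine's carbon demand. Ethanol adsorbs very weakly and, at roughly 5–8 mM, is readily displaced and too dilute to act as a cosolvent. That numerical match is probably a coincidence.

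I would read your ratio as a difference in DOC composition. Treatment removes about 90% of the DOC but, roughly speaking, only 80% of the competition, so what remains is about twice as competitive per milligram. The fivefold saving is credible, and UV absorbance at 254 nm will probably track the required dose better than DOC does.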